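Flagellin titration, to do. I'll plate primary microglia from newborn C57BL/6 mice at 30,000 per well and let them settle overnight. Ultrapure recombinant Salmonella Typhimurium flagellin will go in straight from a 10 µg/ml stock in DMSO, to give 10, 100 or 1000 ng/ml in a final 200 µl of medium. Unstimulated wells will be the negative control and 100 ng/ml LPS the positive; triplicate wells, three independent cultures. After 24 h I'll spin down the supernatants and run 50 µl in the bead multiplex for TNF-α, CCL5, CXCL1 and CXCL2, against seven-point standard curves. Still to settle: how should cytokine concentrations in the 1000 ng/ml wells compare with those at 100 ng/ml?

The obvious expectation is that 1000 ng/ml gives as much cytokine as 100 ng/ml or more, depending on TLR5 saturation. However, the top dose takes 20 µl of stock in 200 µl, making 10% DMSO, against 1% and 0.1% at the lower doses. A day in 10% DMSO will kill or badly damage microglia, and even 1% may dampen secretion. Unstimulated wells won't control for this.

I'll remake the stock in aqueous buffer, match vehicle across all wells and check viability. As written, the 1000 ng/ml wells should read well below the 100 ng/ml wells, possibly at or under baseline, because of solvent toxicity.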